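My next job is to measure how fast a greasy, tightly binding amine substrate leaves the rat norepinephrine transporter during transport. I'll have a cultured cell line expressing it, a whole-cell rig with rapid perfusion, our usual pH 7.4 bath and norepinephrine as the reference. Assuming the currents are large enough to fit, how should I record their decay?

I should switch each nearly saturating substrate straight into fast, saturating blocker within 100 ms, using high internal potassium, and compare exponential fits with buffer washout. Buffer alone can't separate release from rebinding.

At serotonin transporters in cultured cells, such amines can give small, bell-shaped responses, and pH 5.5 restores saturation without eliminating rebinding. Labs' results differ, and here it's only a risk, so I'll also test tenfold more. Given a downturn or rebound, I'll try pH 5.5, keeping it only if it helps and preserves norepinephrine's response.

If blocker erases the tail, I'll call it rebinding.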